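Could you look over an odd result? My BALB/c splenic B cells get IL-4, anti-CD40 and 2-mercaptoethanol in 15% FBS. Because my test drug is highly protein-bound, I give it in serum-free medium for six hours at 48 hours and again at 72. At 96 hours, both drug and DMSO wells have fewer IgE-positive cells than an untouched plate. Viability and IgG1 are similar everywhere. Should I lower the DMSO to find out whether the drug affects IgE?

The likelier cause is losing the glucocorticoids in FBS. They promote IgE switching specifically enough that your two exposures can reduce IgE without visibly disturbing IgG1. Less DMSO would not replace them.

Add dexamethasone during both exposures, beginning at 100 ng/mL (about 255 nM). It introduces no protein to bind your drug. Leave the stimuli in, and wash the cells back into FBS afterward.

That dose needs calibrating. From each spleen, prepare serum-maintained wells, serum-withdrawn wells, and withdrawn wells with several dexamethasone doses. Give all of them the same DMSO and washes, which your untouched plate lacked. Before fixation and intracellular staining for both isotypes, remove surface-captured IgE with a one-minute treatment in 0.1% trypsin and quench with cold serum.

Using IgE percentages, find the dose where (dexamethasone − withdrawn) / (maintained − withdrawn) is close to one. Too much can exceed normal IgE and slightly lift IgG1.

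Now compare drug with DMSO at that dose. If the drug lowers IgE, parallel wells lacking dexamethasone will help show whether it blocks the steroid's effect.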